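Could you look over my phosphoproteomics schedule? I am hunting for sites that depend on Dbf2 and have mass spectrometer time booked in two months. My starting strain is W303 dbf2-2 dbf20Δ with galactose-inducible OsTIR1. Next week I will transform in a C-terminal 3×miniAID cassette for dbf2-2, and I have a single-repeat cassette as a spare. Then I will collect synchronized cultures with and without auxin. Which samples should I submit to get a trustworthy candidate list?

Change next week's transformation, or you will have no valid samples. Both cassettes kill dbf2-2 dbf20Δ cells before any induction, because the weakened kinase has no backup and cannot tolerate the tag. Your spare will not help, and any colonies would be suspect for mistargeting or suppressors.

First cross in or integrate CDC14-TAB6-1 and sequence it. This dominant allele loosens Cdc14's nucleolar anchoring, partly bypassing Dbf2. Next, integrate the three-repeat cassette at 25°C and check that dbf2-2 is still mutant. Keep independent clones that grow at 30°C on YPD and on 2% raffinose with 1% galactose, but stop when that galactose medium also contains 0.1–0.25 mM indoleacetic acid. Use a western time course to set the harvest.

Submit tagged cells and their untagged parent, each with and without auxin. All four must carry CDC14-TAB6-1, because a deregulated phosphatase can itself shift your sites or hide changes. Match sugar, temperature and cell-cycle stage, checking budding, DNA content and lysis rather than assuming an arrest. Prioritize auxin responses specific to the tagged cells.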